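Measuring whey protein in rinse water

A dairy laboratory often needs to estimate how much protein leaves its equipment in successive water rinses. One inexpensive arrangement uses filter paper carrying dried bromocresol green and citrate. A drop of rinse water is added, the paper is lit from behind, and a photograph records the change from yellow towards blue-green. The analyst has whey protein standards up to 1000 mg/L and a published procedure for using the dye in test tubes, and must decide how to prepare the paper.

Conditions for a dried reagent should be chosen by calibration on the paper itself. Test-tube procedures hold bromocresol green near pH 4, below its pKa, to minimise colour in the blank. On cellulose, a buffer about one unit higher can steepen the albumin response two- to threefold. The mechanism is uncertain, but a rewetted spot does not necessarily reproduce the pH of the solution dried into it.

A suitable first formulation is 2.5 mM dye in 10 mM citrate at pH 5. It is refined in three stages.

**Acidity.** Papers at pH 4, 5 and 6 are calibrated in triplicate within a single session, because variation between sessions can rival the effect being sought. Red-channel intensity is measured at 15 minutes and regressed on concentration. The papers are compared by slope, linear range and detection limit:

Detection limit = 3.3 × standard deviation of the intercept / |slope|

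Background colour alone does not disqualify a paper. Nor does steepness alone qualify one, since at pH 6 the usable line may cover only the middle of the range.

**Buffer strength.** The calibration is repeated at several citrate concentrations. This dye favours light buffering. About a third of the slope may be gone at 50 mM, and the response may cease to be linear around 100 mM. Any large adjustment calls for a fresh pH comparison.

**Sample matrix.** Standards in saline are compared with standards in protein-free rinse water, and accuracy is confirmed by adding known protein to real rinses. Alkaline cleaner or dissolved buffer salts can overwhelm the citrate and give falsely high results.

The starting formulation has a small evidence base, confined to bovine albumin. Whey is a mixture of proteins that bind dye differently, so the gain must be verified with whey standards. It should not be presumed for other supports or dye chemistries.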